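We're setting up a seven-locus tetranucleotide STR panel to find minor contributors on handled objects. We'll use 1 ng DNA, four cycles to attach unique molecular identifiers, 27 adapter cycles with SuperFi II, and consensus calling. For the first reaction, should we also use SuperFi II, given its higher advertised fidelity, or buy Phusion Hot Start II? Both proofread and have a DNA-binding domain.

You're ranking tools by a number that describes a different error from the one limiting your assay. Such rankings can reverse when the relevant error is measured. You're also choosing for the step that founds each family of copies, where a mistake can spread through the family and be accepted as correct.

Advertised fidelity is about wrong bases. Minor contributors are mostly obscured by stutter, copies that have slipped by a repeat, and neither fidelity nor a binding domain reliably predicts that. With this kind of panel, expect SuperFi II barcoding to give about twice Phusion's stutter, for reasons nobody has established. Consensus cuts both about threefold, so you would still need higher filters and could lose faint alleles. Brief as barcoding is, its enzyme affects even raw stutter more than the adapter enzyme does.

Start with Phusion. In 10 µL of its buffer, use 0.1 U enzyme, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and your 1 ng DNA. Anneal for six minutes near 59 °C in each cycle. The evidence is narrow, so compare both enzymes on known single-source DNAs with your adapter PCR unchanged, and base each locus's threshold on the consensus stutter you measure.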